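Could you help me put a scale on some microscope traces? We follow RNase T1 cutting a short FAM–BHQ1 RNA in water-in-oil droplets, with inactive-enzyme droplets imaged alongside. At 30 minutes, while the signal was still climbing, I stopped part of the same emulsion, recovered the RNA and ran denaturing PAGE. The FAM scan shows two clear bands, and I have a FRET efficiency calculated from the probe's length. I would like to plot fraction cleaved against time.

Your gel can anchor the trace, but leave the calculated efficiency out. Much of BHQ1's quenching can vanish during the run, probably because the quencher is chemically changed. Intact RNA may glow over half as strongly as the same amount of product, so a distance-based correction could drag your whole curve far too low.

1. Rerun the stopped sample beside equimolar uncut and fully digested probe, plus enzyme-free and inactive-enzyme controls. Image the gel unstained and subtract background.
2. Calculate f as the digested standard's intensity over the uncut standard's. Too little is known to borrow this number from another probe.
3. Use your sample's product band, P, and intact band, S, to obtain the anchor A = P/(P + f × S).
4. Subtract the inactive droplets' trace from the active trace to obtain D(t).
5. Plot A × D(t)/D(30 min). This allows for the reaction being unfinished.

Never apply f directly to the droplet intensities, since it describes only the gel. A second stopped time point should fall on your calibrated curve.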